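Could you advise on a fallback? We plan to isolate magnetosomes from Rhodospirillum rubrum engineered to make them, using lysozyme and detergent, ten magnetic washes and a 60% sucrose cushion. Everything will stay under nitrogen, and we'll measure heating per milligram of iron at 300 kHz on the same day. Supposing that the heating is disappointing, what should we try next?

Most people would suspect oxidized magnetite, but same-day work under nitrogen makes that unlikely. I'd question assigning a whole measurement to one source, because other sources then get counted under its name. With Prussian Blue particles, for example, an instant, reversible fading on transfer from water to buffer gets counted as decomposition.

For you, iron in unruptured cells could be passing as magnetosomes. Their noncrystalline iron would add almost no heat, so you might abandon a good strain.

In naturally magnetotactic bacteria, whole cells can withstand both of your purification steps, and only some 25–45% of their iron is thought to be magnetite. At 90% lysis, that implies an overestimate of up to roughly 25–45%, and a deceptively good yield. Your host's figures may differ, so this is only a suspicion. Sonicate one aliquot thoroughly in the cold and rewash it, and merely rewash another. If I'm right, the first should lose more iron as stained cells vanish. In that case, switch to mechanical lysis, confirm about 99% breakage by counting, and measure heating again.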